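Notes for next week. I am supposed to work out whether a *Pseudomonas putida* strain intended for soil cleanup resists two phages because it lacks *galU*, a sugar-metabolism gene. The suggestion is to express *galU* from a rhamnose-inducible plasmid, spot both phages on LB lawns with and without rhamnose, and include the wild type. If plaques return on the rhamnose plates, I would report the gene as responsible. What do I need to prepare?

I need one more strain, the mutant carrying the plasmid without *galU*. Otherwise, every mutant lawn that gets rhamnose also has the gene, and I cannot separate the two.

My reason comes from *Erwinia amylovora* CFBP1430. When it lacks the sugar-metabolism gene *pgm*, 0.2% arabinose on LB restores infection by phages Bue1, L1 and S2 all by itself. I have a different species, gene and sugar, so I can't assume that carries over. If it does, though, I would get convincing plaques from a useless construct. My wild type would be sensitive on both plates and reveal nothing.

I will plate the empty-vector mutant, complemented mutant and wild type with and without rhamnose, all from one stock at one dose. Both phages go on as dilutions, since one could respond and the other not.

If only the complemented mutant regains sensitivity, I will credit *galU*. If rhamnose rescues the empty vector too, I will count plaques and claim only the extra titer. Should there be none, my first move will be to try *galU* behind its own promoter.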